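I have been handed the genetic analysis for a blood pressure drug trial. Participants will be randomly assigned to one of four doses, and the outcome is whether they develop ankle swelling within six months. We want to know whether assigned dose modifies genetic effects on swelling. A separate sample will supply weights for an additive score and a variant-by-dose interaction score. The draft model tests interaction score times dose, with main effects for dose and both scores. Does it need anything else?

My first question is whether the outcome could be hiding inside the exposure. That happens when the exposure is a heritable trait whose genetic effects the outcome modifies. The exposure then carries a genotype-by-outcome term, and if that term is sizeable, multiplying by the interaction score gives false positives. With an exposure like body weight, I would put its additive polygenic score in the product and test both directions.

Here, though, the randomization schedule sets the dose. Neither genotype nor later swelling can alter the assignment, so the interaction cannot run backwards. A polygenic score for assigned dose would be pure noise.

That leaves calibration. Swelling is binary, the weights come from other people, and the draft includes all three main effects. Under those conditions the ordinary test holds its false positive rate. I just need to take the dose column from the allocation record.

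I will fit the logistic model swelling ~ S_add + dose + S_int + S_int×dose + covariates, where S_add and S_int are the additive and interaction scores, and test the product as drafted.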